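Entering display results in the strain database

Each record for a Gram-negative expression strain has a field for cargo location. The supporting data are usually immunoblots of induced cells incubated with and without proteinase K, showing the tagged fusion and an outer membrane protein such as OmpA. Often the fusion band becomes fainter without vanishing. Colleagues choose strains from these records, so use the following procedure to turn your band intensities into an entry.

A hurried entry of "50% displayed, OmpA intact" can describe a strain that displays nothing. Troublesome cargo can weaken the envelope and admit protease, and OmpA may largely survive while soluble periplasmic contents drop by almost half.

1. Enter "undetermined" if OmpA is the only control for a partial digestion, because internal loss remains unmeasured.
2. To resolve the entry, quantify SurA or another protease-sensitive soluble periplasmic protein in those very samples. Background differs between constructs, so a borrowed value will not do.
3. Record treated/mock for both fusion and marker, with replicate spread, so others can judge the gap.
4. Enter "not demonstrated" when the ratios are indistinguishable, since digestion inside the cell would suffice to explain them.
5. Enter "supported" when clearly less fusion than marker remains, because only that excess loss points to the surface.
6. Upgrade to "confirmed" after positive immunofluorescence on unpermeabilized cells. Include displayed and periplasmic controls to show that the stain distinguishes the two locations.
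7. Flag protease-resistant or released cargo. The former can be underestimated, and the latter requires examining the medium.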